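Biological functions often rest on the same parts. An alteration intended to abolish one can therefore impair several, making the intended one look more necessary than it is.

For example, substitutions that prevent HIV integrase from attaching to RNA also prevent it from attaching to the host protein INI1. Malformed particles show that the shared surface matters, but they are easily overread as proof that RNA binding does.

Likewise, a mutation at the pairing surface of the kinase BRAF is used to ask whether a drug acts through paired molecules. It also loosens the binding of some drugs, probably by influencing the shape of their pocket. A diminished response can then exaggerate the need for pairing.

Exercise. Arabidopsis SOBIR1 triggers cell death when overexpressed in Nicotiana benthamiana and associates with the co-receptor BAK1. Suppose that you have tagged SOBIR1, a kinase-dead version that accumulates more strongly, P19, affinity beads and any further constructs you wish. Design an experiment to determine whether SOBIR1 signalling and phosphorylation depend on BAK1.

Solution. Each example assumes that something stays intact, namely INI1 binding or drug binding. The obvious design here, silencing BAK1, assumes that the supply of SOBIR1 stays intact. The kinase-dead version even suggests that it should rise. In fact it falls, although whether through instability or poor expression in stunted plants is unresolved. Knockdown alone thus confounds lost signalling with lost receptor and can overstate BAK1's signalling role.

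A good design includes unsilenced plants expressing SOBIR1 with a neutral control, wild-type BAK1, or the untagged dominant negatives D416N and C408Y, each tested separately. Infiltrate at an OD600 of 0.5 per construct and 1 for P19. Immunoprecipitate from equal total protein at about 40 hours, and rebalance inocula if receptor levels differ. Divide the receptor's Pro-Q Diamond signal by its Sypro Ruby signal, taking the control as 100% and kinase-dead SOBIR1 as background. Dependence is supported if the variants give lower ratios and less death than wild-type BAK1.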